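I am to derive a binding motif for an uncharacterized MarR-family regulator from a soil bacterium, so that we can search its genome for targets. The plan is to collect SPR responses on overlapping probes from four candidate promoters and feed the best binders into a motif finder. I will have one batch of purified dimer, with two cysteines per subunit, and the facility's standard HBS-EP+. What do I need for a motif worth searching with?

The motif can be no better than my list of positive probes. The cysteines matter here, because that buffer contains no reductant, and oxidation can make a regulator of this family give strong signals across a whole promoter. I could end up feeding the program irrelevant sequences, or deciding that no motif exists. I don't know whether this protein behaves that way, but the precaution is cheap.

So I'll have fresh 1 mM DTT in the running buffer and diluent from the outset. I'll screen at 10, 100 and 1,000 nM and compare late, reference-subtracted signals as 100 × response/Rmax, taking Rmax as captured DNA response × (dimer mass/probe mass) × 0.78.

Should all the tiles respond, I'll hold off on motif finding and run this batch both with and without DTT. Universal binding in both sends me to dilution, salt or competitor and a look for aggregation. No binding with DTT means trying more protein and considering a need for oxidation. Once I have discrete positives, I'll align them and search the genome with their shared site.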